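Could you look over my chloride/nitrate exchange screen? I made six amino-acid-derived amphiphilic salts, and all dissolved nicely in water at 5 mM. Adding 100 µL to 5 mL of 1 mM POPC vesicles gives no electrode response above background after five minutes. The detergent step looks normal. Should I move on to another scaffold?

First retest them from DMSO, because self-associating salts that show nothing from water can still transport from that solvent. Prepare 5 mM stocks in neat DMSO and add 100 µL directly to stirred vesicles, then try larger volumes as far as matched solvent blanks allow. The evidence is mixed, and mostly aqueous stocks sometimes work equally well, for reasons still unclear. Check by comparing DMSO, water and 95:5 water/ethanol at equal doses in one vesicle batch. Quote the stock solvent and concentration with each result.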